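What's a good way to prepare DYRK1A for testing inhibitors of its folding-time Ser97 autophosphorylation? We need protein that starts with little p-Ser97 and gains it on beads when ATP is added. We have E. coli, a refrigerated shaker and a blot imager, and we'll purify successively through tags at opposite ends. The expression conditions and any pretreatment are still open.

Best answer: Truncated products are a common bacterial nuisance, but selecting for both ends deals with them.

The harder part is catching an event that occurs only once, partway through a sequence. Undoing it afterwards doesn't rewind the protein, while preventing it may also prevent whatever prepares the protein for it.

Accordingly, phosphatase-treated mature DYRK1A regains essentially no p-Ser97. Cold-expressed wild type fails too, probably because it misses a prior activation-loop tyrosine phosphorylation. Either would give you a clean baseline and nothing to inhibit.

Combine cold with a mutation that imitates the prerequisite. Use Y319E or Y319D, and preserve Tyr321, where acidic residues cause aggregation. Express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, purify cold, and omit phosphatase. Then confirm that two hours with 100 µM ATP at 37 °C raises p-Ser97 above a no-ATP control.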